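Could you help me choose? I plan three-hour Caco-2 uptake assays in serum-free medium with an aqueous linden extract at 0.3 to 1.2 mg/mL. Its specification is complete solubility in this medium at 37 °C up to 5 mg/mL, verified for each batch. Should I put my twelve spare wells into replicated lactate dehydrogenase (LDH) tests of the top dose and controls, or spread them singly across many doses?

People often worry about background LDH from serum, but your medium has none. The more interesting issue is inferring downward from one dose of a mixture, since ingredients that come out of solution can lose effect as more is added. That is probably why an ethanolic extract can appear harmless at a high dose while making cells leak at lower ones.

Yours is water-extracted and stays dissolved well beyond your range, so that route to false reassurance is closed. Take the first option. Use four wells each for 1.2 mg/mL, vehicle and full lysis, read them at three hours, and proceed if vehicle-corrected release is under 10%.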